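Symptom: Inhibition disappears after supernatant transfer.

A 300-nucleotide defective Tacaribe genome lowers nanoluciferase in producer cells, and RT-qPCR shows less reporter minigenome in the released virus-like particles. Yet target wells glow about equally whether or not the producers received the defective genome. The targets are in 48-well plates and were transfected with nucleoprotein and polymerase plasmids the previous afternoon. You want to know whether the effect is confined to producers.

The targets were given extra nucleoprotein and polymerase. This can largely hide interference even when less minigenome is packaged, probably by easing competition for those proteins.

Split each supernatant between untransfected and supplemented targets, and base your conclusion on the untransfected ones. Their control signal must clearly exceed background from polymerase-free producers and drop on dilution. In each set, divide signal with the defective genome by signal without it. A ratio below one only in untransfected cells points to masking. The evidence comes from one helper dose, so this comparison checks yours.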